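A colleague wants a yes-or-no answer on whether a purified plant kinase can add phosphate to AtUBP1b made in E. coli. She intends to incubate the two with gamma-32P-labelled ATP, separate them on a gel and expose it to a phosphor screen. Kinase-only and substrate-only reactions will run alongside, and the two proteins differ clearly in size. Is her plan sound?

It is. Phosphate that AtUBP1b brings from E. coli matters when antibodies or mass spectrometry are the readout, because they detect old and new phosphate alike. She is detecting radioactivity, which only phosphate transferred during her reaction will carry. She therefore needs no phosphatase pretreatment, and her two controls already cover labelling that arises from either preparation alone.

She should run the assay as planned. If a labelled band appears at AtUBP1b's position only when both proteins are present, she can conclude that the kinase reaction adds phosphate to it.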